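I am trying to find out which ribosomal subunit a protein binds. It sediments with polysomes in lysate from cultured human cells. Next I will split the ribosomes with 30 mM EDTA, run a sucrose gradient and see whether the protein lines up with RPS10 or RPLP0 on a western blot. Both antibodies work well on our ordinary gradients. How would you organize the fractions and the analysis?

Make rRNA your reference, because those markers become unreliable once magnesium is removed. This dose of EDTA appears to release practically all RPS10, leaving it at the top of the tube while the small subunit sediments without it. RPLP0 divides between the large subunit and a lighter pool.

1. Spin untreated and treated lysate together, and save everything, including the loading zone.
2. Divide each fraction for RNA and protein extraction.
3. Place the subunits in each gradient by absorbance and by 18S and 28S rRNA. Expect slower sedimentation after EDTA.
4. Confirm that polysomes and 80S ribosomes have disappeared and the rRNA is intact.
5. Blot all fractions beside input, and trust only markers that track their rRNA.

If your protein follows one rRNA, that supports binding to that subunit. If it joins RPS10 at the top, the question stays open, since EDTA can dislodge even true ribosomal proteins. RPS10 release is known from one cell line at one dose, so use your blots to confirm it in your system.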